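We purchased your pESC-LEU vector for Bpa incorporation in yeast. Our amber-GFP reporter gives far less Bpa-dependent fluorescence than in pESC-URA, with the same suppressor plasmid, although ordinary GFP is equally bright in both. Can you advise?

My first suspicion is the leucine tRNA gene (tRNA3-Leu) that pESC-LEU carries 463 nucleotides upstream of the LEU2 start codon, often unannotated. On this multicopy vector it can greatly reduce Bpa incorporation, though the mechanism is unclear. Inactivate it by cutting with HpaI and SfoI and religating the blunt backbone, or by inverse PCR if either cuts elsewhere in your construct. Sequence the junction, confirm growth without leucine, and compare your reporter on stock and repaired backbones.

Before cloning, check whether your suppressor plasmid also carries LEU2. If it does, the reporter alone lets cells grow without leucine, and the suppressor can be lost. That would also leave ordinary GFP bright while amber suppression collapses. The fix is to return to pESC-URA or move the suppressor to another marker, such as TRP1.

If the markers differ and the repair doesn't help, I would consider these causes, in order:

- Bpa uptake may have changed. Switching markers changes both the medium and the cells' leucine metabolism, which can affect amino acid permeases. Try minimal medium with only the required supplements, and compare 0.5, 1 and 2 mM Bpa.
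- Suppressor copy number may have fallen, since two 2-micron plasmids can settle at uneven levels. Test several fresh transformants under double selection, and try a centromeric reporter if they vary widely.
- The amber construct may have acquired a mutation during cloning, which your ordinary GFP control would not reveal. Whole-plasmid sequencing will settle this.

The quickest way to separate these is to add empty, repaired pESC-LEU to your working pESC-URA strain, and empty pESC-URA to the repaired reporter strain. Provided the suppressor has its own marker, both then grow in identical medium with matching prototrophies. If both are dim, suspect LEU2, the medium or the extra plasmid burden. If both are bright, the medium or uracil auxotrophy was responsible. If the gap persists, suspect the reporter construct or that transformant.

Run three colonies of each with and without Bpa, pregrowing in 2% raffinose and inducing with 2% galactose if you use the GAL promoters. Compare the raw signals too, since higher background without Bpa also shrinks the apparent response. Flow cytometry helps because plasmid loss leaves a distinct dark population.

Dissolve Bpa fresh in a little 1 M NaOH and check the medium's pH afterwards. If you need results soon, pESC-URA remains your safest option.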